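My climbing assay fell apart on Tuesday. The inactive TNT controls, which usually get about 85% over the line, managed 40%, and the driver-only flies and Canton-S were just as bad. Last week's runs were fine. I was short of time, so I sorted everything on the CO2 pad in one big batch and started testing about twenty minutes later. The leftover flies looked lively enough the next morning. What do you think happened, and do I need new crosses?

It was almost certainly the CO2, and you don't need new crosses. A big batch means a long time on the pad, and twenty minutes is too little recovery. Flies can be upright and walking yet climb poorly for hours. Canton-S failing too, followed by everyone perking up overnight, fits that well.

For the next run:

- Sort small batches, keeping each under CO2 for less than about five minutes.
- Allow at least 24 hours on fresh food, or 48 if you can, in groups of about ten.
- Tip them into the assay vials without anesthesia and let them settle for 10 to 15 minutes.
- Test at your usual temperature and time of day.

The quickest check is to retest the leftover controls now, without gassing them again. A return to about 85% means you can carry on. If they're still low, compare them with Canton-S that have never been on the pad. Good climbing in those points to lingering effects of the exposure, so collect fresh flies from your existing crosses. If both do badly, look for a cold room or damp or static-charged vials.

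Exclude Tuesday's whole session, including the experimental flies. When you're next short of time, an aspirator lets you collect flies and test them the same day.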